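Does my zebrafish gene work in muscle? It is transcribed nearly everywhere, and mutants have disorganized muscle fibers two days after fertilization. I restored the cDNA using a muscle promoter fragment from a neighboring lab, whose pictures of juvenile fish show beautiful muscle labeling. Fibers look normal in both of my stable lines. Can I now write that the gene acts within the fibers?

**Best answer:** Your result fits that interpretation, but first check the promoter in embryos. A fragment restricted to muscle in juveniles may be active elsewhere while fibers form, allowing other tissues to provide the rescue. Both lines would share that problem.

Image a reporter for the exact fragment, ideally at matching copy number, across whole embryos throughout the first two days. If only muscle expresses it, your interpretation is supported. Otherwise, repeat the rescue with a driver verified over that period, or use mosaic analysis, before writing "cell-autonomous."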